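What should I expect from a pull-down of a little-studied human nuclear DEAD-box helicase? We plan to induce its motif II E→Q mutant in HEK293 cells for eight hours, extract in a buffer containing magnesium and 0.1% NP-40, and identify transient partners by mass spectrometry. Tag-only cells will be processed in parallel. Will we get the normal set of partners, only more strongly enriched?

Best answer: Proteins that stick to beads are most people's first concern, and your tag-only sample should identify those. What it cannot show is what goes missing when an altered enzyme stands in for the normal one. An enzyme presents different surfaces at different stages of its cycle, so an arrested version may favour some partners, exclude others, or adopt a shape that suits few of them.

Your expectation comes from Vasa, where E→Q does trap complexes. The equivalent DDX43 mutant also has little ATPase activity and clamps RNA with ATP, yet is worse than wild type at recovering its Argonaute partner. One helicase and one partner cannot forecast your result, but I would suspect an incomplete list, in which absence could be mistaken for lack of interaction. The buffer selects too: the human helicase URH49 needs added nucleotide to recover ALYREF from ATP-depleted extract, while ATP displaces several of its other partners.

To find out, begin with full-length wild type under three conditions. One has 1 mM EDTA with no added magnesium or ATP, from lysis through the last wash, which may stall complexes by preventing hydrolysis. That benefit is known only for two helicases in insect cells, and complexes that need divalent metals may fall apart. The second has 5 mM magnesium acetate replacing EDTA, and the third has magnesium plus ATP or AMP-PNP. Compare bait-specific bands by silver staining, and analyse samples both with and without nucleotide. Put your mutant through the same comparison, and adopt it only if it beats wild type.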